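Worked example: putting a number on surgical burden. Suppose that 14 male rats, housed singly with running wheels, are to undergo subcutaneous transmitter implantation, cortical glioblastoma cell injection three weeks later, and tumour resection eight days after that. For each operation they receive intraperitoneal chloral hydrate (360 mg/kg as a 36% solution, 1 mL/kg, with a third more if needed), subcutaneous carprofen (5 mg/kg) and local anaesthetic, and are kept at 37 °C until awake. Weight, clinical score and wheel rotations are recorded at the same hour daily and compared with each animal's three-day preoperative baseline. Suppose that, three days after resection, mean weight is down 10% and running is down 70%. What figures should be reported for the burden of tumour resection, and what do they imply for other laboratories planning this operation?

The chloral hydrate concentration stands out. The dose is conventional, but a 36% solution is roughly seven to nine times as strong as the usual 4–5% preparations. Chloral hydrate is a tissue irritant, and concentrated intraperitoneal injections can cause peritonitis and ileus lasting days or longer.

Could that account for much of a 10% weight loss and a 70% fall in running? It could, because a rat with an inflamed abdomen eats and moves less over just this period. Resection also brings the third exposure, only eight days after the second. Carprofen will not prevent chemical injury, and comparison with baseline cannot remove the effect of an injection given at the same time as surgery. That baseline may itself still be depressed by the previous procedure.

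The figures should therefore be reported as changes three days after resection under repeated 36% intraperitoneal chloral hydrate in tumour-bearing rats, with their variability and any top-up doses. No figure for resection itself can be extracted. Other laboratories should not use these values to predict severity or set humane endpoints, since they may considerably overstate the burden under better anaesthesia.

Before the study starts, chloral hydrate should be replaced, for example with isoflurane, while keeping the carprofen, local anaesthetic and warming. Tumour-bearing rats given anaesthesia and analgesia without resection would isolate the operation's contribution. Any animals already treated need checking for abdominal distension and, at necropsy, for adhesions and dilated bowel.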